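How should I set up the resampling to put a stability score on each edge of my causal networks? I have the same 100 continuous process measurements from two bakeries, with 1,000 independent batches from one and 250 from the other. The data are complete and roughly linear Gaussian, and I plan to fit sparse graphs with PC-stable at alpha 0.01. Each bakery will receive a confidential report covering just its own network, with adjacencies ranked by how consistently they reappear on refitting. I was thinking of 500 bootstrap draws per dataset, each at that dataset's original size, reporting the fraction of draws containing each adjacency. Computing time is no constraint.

The two datasets get the same treatment, but 250 batches will not behave like 1,000. At alpha 0.01, a partial correlation needs to reach about 0.16 to survive a test in the smaller set, against about 0.08 in the larger. The same modest dependence could therefore look solid at one bakery and shaky at the other. That would matter if you were comparing their networks, but each sees only its own ranking, and resampling at the original size reflects the evidence it actually has. Cutting the larger set to 250 would just discard information.

Within a bakery, drawing whole rows assumes that one batch can stand in for another. Serial dependence or clustering would call for blocks, but your batches are independent. Complete, roughly linear Gaussian data also suit the usual partial correlation tests, and PC-stable makes the adjacencies independent of column order. Arrow directions are more fragile, but you aren't scoring those.

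A bootstrap sample is not quite equivalent to a fresh set of batches, though. It adds resampling noise to the chance correlations already in your data, so the refitted graphs will tend to have extra edges, and some spurious ones will recur. Subsampling without replacement would reduce that inflation, but halving the smaller dataset leaves only 125 batches and costs real power. For your purpose, the inflation is tolerable. Adjacencies that clear their tests comfortably should still generally reappear more often than marginal ones, and that ordering is what you are promising. It would become a problem if someone read 0.8 as an 80 percent chance of a true causal link.

As for the number of draws, 500 gives a Monte Carlo standard error of at most about 0.022 per score. More would mostly rearrange near ties that the data cannot meaningfully separate.

Run the 500 bootstrap draws per bakery at the original sizes, as you proposed, and describe each score in the report as the fraction of refits in which that adjacency appeared.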